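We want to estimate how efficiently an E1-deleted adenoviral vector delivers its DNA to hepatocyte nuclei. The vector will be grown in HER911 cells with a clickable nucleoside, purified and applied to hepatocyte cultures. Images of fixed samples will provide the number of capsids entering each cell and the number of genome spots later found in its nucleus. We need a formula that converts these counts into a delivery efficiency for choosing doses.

Only labeled genomes make spots, so nuclear spots N = C × e × f, where C counts entering capsids, e is efficiency and f is the detectably labeled fraction. Thus e = N/(Cf), assuming comparable detection in nuclei and particles.

EdC, the customary label, fails in HER911 and HEK293 producers despite replication, so f would probably approach zero, leaving e indeterminate. Instead, supply 50 µM 5-vinyl-2′-deoxyuridine from 4 hours after infection until harvest. Detect it with intercalating acridine orange–6-methyl-tetrazine, since ordinary tetrazines react poorly. Measure f as the click-positive share of hexon-stained capsids, thresholded against unlabeled particles.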